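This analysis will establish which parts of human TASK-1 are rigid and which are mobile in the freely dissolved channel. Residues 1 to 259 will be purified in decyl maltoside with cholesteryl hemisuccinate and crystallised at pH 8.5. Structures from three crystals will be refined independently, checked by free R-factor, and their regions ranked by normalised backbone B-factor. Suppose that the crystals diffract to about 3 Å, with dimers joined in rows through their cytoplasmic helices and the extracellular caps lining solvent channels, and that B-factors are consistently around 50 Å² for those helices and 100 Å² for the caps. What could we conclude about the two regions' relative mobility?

The obvious reading is that the cytoplasmic helices are rigid and the caps are mobile. A twofold difference in B-factor corresponds to about 1.4 times the root-mean-square displacement. Although individual atomic values are unreliable at 3 Å, a difference this large, averaged over whole regions and found in three crystals, is credible as a description of the lattice.

The difficulty is that B-factors report how much atomic positions vary within the crystal, and the two regions have very different surroundings there. The helices form the contacts that join dimers into rows, so their neighbours restrain them and may select one conformation from several available in solution. The caps face solvent and have no such restraint. Even a completely rigid dimer rocking slightly about its cytoplasmic contacts would show its highest B-factors at the distant cap. Packing thus pushes in exactly the direction observed, and could readily produce a twofold difference without distorting the helices at all.

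The planned checks cannot separate these explanations. Three crystals with the same packing repeat the same bias, normalisation changes the scale while preserving the ranking, and the free R-factor tests only agreement with the diffraction data. Refining rigid-body motion with a TLS model could indicate how much of the gradient is compatible with rocking, but would not reveal how the helices behave once released.

We will therefore report only that the helices are better ordered than the caps in this crystal form. Their relative mobility in the dissolved channel remains undetermined, and could be similar or even reversed. To establish it, we will need measurements free of lattice contacts, such as hydrogen-deuterium exchange in the same detergent for local backbone flexibility, together with spin-label EPR or single-particle cryo-EM for movements of whole regions.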